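Cells lying on the floor of a migration well have already crossed the membrane above, but staining that membrane never counts them. A treatment that makes more cells fall can therefore look inactive even when it increases crossing.

A crab's hormone-storing organ becomes fragile at the molt, and dissection easily loses the small regions richest in one hormone. The apparent drop resembles secretion. In each case, unequal recovery passes for biology.

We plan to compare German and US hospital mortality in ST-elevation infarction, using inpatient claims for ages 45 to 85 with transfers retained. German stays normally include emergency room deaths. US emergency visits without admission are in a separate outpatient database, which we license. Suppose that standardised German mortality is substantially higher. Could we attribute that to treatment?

Our recovery of patients also differs by group. The outpatient database is the well floor, and its deaths, like the lost crab tissue, are a small portion holding much of the signal. US mortality will read low, so part of the supposed treatment gap will come from recording.

Billing rules decide whether the earliest deaths enter inpatient data. Even an aligned gap cannot prove a difference in care, but align the populations before interpreting it:

1. Tabulate deaths by length of stay in each country, noting the day-zero share.
2. Count US emergency deaths without admission that have ST-elevation infarction listed first. Add them to both deaths and cases.
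3. Separately, return to the inpatient files and remove all same-day stays, including survivors, in both countries.
4. Standardise each version by age and sex, keeping transfer rules constant. Check that the two corrections agree, and report them beside the conventional ratio.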